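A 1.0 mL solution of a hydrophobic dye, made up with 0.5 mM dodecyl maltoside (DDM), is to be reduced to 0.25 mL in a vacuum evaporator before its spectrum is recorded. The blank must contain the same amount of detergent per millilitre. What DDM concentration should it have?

The final detergent concentration is the starting amount, minus whatever leaves, divided by the final volume. In a centrifugal filter, the loss depends on the device and the starting concentration, and the nominal cutoff predicts it poorly, so it needs measuring.

Here the volume is reduced by evaporation. DDM is nonvolatile, so the loss is zero and complete retention is the correct assumption. It follows that final concentration = initial concentration × initial volume/final volume, or 0.5 mM × 1.0/0.25. Prepare the blank with 2.0 mM DDM.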